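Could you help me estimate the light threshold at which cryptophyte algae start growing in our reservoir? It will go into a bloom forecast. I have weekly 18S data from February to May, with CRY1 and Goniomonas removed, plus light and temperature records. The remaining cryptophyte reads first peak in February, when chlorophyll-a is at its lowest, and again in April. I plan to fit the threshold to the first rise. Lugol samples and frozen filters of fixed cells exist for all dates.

Your February peak comes with very little chlorophyll, which suggests heterotrophs. Cryptophytes lacking plastids appear to be classified within photosynthetic genera, so they can survive your exclusions. Fitting their rise could make the light threshold too low and the forecast weeks early.

Replace the response variable first. Settle the Lugol samples, count and measure cryptophytes with chloroplasts, and sum concentration times mean cell volume over taxa. Calculate net growth between dates as ln(B2/B1) divided by elapsed days, where B is that biovolume. Then estimate the light level at which growth becomes consistently positive, allowing for temperature.

To investigate February, hybridize the frozen filters by CARD-FISH with the general probe CryptoB and, separately, a CRY1 probe. Counterstain with DAPI and score positive cells for chloroplast autofluorescence, checking probe specificity and confirming that known phototrophs still fluoresce. Aplastidic cells minus CRY1 estimates what excluding CRY1 missed.

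This matters because the hidden cells' identity is inferred from limited evidence, and copy number or declines in other taxa can also raise read shares.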